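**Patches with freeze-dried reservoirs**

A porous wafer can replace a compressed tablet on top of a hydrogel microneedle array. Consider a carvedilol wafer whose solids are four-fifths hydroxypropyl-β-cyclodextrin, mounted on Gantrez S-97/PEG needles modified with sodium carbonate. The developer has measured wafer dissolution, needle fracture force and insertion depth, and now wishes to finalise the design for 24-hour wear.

Components that pass separately may fail together. Once wet, the wafer bathes the gel in concentrated cyclodextrin, just as a tablet would. Such exposure can cause Gantrez/PEG tips to detach in skin, regardless of their dry fracture force. The supporting evidence is qualitative and concerns tablets, so the assembled wafer patch needs a direct test.

The preferred starting material is citric-acid-crosslinked PVA/PVP. An aqueous mixture of 15% w/w PVA (85–124 kDa), 10% w/w PVP (58 kDa) and 1.5% w/w citric acid is moulded, dried and held at 130 °C for three hours.

Each candidate is left in skin for 24 hours beneath the actual wafer, with a glucose-substituted reservoir as the control. The array and its site are then examined microscopically before cleaning. Apparent drug residue in a pore is checked against the corresponding needle, since it may be a tip. Loss is reported per replicate as 100 × truncated needles / initial needles.

Breakage confined to cyclodextrin wafers warrants a different hydrogel. Breakage shared by the controls implicates cure, swelling or peeling. Permeation decides only between designs that are recovered whole.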